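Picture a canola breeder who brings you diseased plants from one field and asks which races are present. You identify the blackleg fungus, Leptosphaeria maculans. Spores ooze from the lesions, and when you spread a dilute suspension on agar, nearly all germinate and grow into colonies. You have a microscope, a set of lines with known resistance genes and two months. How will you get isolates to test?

You may remember clubroot, where the organism needs a living root and a lone spore rarely infects. There we inoculate with everything inside one washed, intact host cell, which establishes readily and usually proves nearly pure when checked.

But notice what happened on your agar. These spores grow individually, so the obstacle that justified picking host cells is absent. Go ahead with ordinary single-spore isolation. Transfer well-separated germinating spores to their own plates, grow them up, and test several cultures from different plants on your resistance lines.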